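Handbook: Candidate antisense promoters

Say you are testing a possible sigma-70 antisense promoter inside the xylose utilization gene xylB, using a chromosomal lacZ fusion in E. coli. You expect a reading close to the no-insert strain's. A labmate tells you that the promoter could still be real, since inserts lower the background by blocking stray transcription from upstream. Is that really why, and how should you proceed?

That explanation is only a possibility. An inactivated fragment can read around half the no-insert value, but the cause is unknown. You can test your candidate without settling it.

1. Find every candidate −10 element facing lacZ and replace its −11 adenine with thymine. With several candidates, build each single mutant and a combined one, since any promoter left working can contribute signal.
2. Preserve the fragment's length and junctions, so that only the substitutions distinguish the constructs.
3. Measure the intact fusion, mutants and no-insert strain together, using one host and at least three independent cultures apiece. This lets you judge a small drop against culture variation.
4. Subtract the fully inactivated mean from the intact mean. Using the no-insert mean instead could cancel genuine antisense activity, so a near match without mutants stays unresolved.
5. If nothing drops, record no activity detected from those elements, then map start sites or retest without repression. You may have targeted the wrong element or a repressed promoter.
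6. If mutation reproducibly lowers expression, record an active antisense promoter, even when the intact fusion only equals the no-insert strain.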